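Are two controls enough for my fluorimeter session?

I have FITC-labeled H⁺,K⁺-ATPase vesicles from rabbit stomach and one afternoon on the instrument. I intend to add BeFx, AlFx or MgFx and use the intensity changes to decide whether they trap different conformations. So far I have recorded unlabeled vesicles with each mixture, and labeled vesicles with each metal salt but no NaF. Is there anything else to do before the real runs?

Take AlFx out of the comparison. At 1 mM AlCl₃ plus 4 mM NaF, it dims FITC on this pump so heavily that an apparently nonspecific effect can pass for a separate conformation. Your controls cannot catch this, because neither brings dye and metal fluoride together. Structural work or radiolabeled antagonist binding is a better route to that state.

Spend the freed cuvette on real E2P, made with 5 mM MgCl₂ and 5 mM phosphate. It should brighten by about 8%. Against that standard, run BeFx (1 mM BeSO₄, 4 mM NaF), which should brighten similarly, and MgFx (5 mM MgCl₂, 10 mM NaF), which should dim about as much. MgFx is slow, so give it nine minutes.

Keep the buffer potassium-free, at pH 7.0 and 37 °C, and use 495 nm excitation and 515 nm emission. Report 100 × (plateau − baseline)/baseline after allowing for drift and added volume.

Whether less aluminum would work is unsettled. Accept it only if a fully inhibiting dose leaves both free dye and denatured labeled vesicles unaffected at steady pH.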